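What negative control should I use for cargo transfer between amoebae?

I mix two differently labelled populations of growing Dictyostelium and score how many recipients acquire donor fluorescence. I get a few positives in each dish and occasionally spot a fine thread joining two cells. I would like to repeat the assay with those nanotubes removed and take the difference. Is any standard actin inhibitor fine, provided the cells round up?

Best answer: The choice of drug matters, and you want 50 µM cytochalasin D. Rounding does not tell you that tubes are gone. Dictyostelium makes around 25-fold more of them in 10 µM latrunculin B, perhaps with help from microtubules, and switching to 5 µM latrunculin A still leaves you with tubes. Subtracting either could hide real transfer.

Support for this is limited to vegetative cells in HL5, so verify it in your hands:

1. Set up vehicle, 50 µM cytochalasin D, 10 µM latrunculin B, and the two drugs together, with equal DMSO.
2. Incubate for 20–60 minutes at 22 °C.
3. Without washing or fixing, collect z-stacks and count connections raised above the glass among about 1,000 cells per condition.

Untreated tubes are so scarce that an empty dish proves little. The convincing pattern is plenty with latrunculin alone and essentially none wherever cytochalasin is present.

Then calculate vehicle transfer minus cytochalasin D transfer. Describe it as cytochalasin-sensitive, since the drug can also hinder crawling and engulfment, and film cargo crossing a tube before claiming that route.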